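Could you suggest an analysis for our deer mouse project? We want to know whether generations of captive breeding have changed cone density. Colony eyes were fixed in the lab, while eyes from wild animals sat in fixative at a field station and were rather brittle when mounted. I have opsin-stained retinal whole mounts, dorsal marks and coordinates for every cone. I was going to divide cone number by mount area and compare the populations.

I would compare only the territory that all your mounts still contain. Cones generally thin out toward the retinal margin, and brittle margins break away. Losing that sparse tissue raises average density while lowering cone number, so storage alone could make the wild animals look denser.

First plot density against distance from the optic disc in your best specimens. If it is nearly flat, edge loss matters little. Otherwise, proceed as follows.

Trace the tissue at one scale and express each pixel as distance from the disc and angle from dorsal. Sort pixels by angle within narrow rings, remove the relief-cut gaps, and arrange the rings as centered rows, keeping cones with their pixels. Leave holes and folds as missing data. Overlay both populations at the disc and retain positions present in every specimen. Cones there divided by that area gives each animal's value.

Report whole-mount values alongside these. A gap that narrows suggests unequal coverage. Also check eye size and shrinkage, which can alter density and which matching regions will not correct.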